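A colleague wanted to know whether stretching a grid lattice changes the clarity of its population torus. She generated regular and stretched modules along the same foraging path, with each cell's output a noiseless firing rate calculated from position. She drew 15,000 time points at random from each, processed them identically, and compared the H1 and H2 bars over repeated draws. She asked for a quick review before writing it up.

Highly active moments mean different things in different spike data: probably reliable oscillation peaks in recordings, but chance excess spikes in plain Poisson simulations. When those two are compared, choosing active or random time points can reverse which torus looks better. Her modules both output noiseless functions of position, so neither oscillations nor spiking noise are present. Random draws simply sample the locations visited along their common path. Her equal sample sizes, matched processing, and repeated draws are sufficient, and she can write up the comparison as it stands.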